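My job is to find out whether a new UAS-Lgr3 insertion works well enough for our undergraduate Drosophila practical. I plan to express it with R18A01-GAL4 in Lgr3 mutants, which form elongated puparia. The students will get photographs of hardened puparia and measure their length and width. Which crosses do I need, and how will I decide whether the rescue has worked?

R18A01 is a fragment of Lgr3's own enhancer, so I should think about what the driver does by itself. Even with Lgr3 intact and no effector present, it abolishes glue spreading in some animals. That masks rescue of the behavior, and anyone scoring it needs an unrelated, overlapping driver such as R48H10-GAL4.

But we are measuring only length and width. R18A01-GAL4 alone leaves puparium shape normal, and expressing Lgr3 with it fully restores shape in mutants. The interference doesn't touch our readout, so an ordinary rescue design will do.

First, I'll put the driver and the new UAS insertion separately into the Lgr3 mutant background, then cross those stocks to get mutants carrying both.

Second, I'll set up the usual controls. Mutants with only the driver will show the unrescued shape, mutants with only the UAS insertion will reveal any leaky rescue, and animals with working Lgr3 will define normal.

Third, I'll raise every genotype on the same food, at the same temperature and at similar density, using several independent vials for each.

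Fourth, I'll photograph the hardened puparia in one orientation and code the files so that I can measure without knowing the genotype.

Fifth, I'll calculate each aspect ratio as length divided by width and compare the groups. A working insertion should bring mutants with both constructs back to the normal range, while both single-construct mutant groups stay elongated. If rescue is only partial, I'll look at expression from the new insertion, since this driver is already known to be adequate for shape.

I'll keep R18A01-GAL4, start the crosses and take the shape measurements at face value.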